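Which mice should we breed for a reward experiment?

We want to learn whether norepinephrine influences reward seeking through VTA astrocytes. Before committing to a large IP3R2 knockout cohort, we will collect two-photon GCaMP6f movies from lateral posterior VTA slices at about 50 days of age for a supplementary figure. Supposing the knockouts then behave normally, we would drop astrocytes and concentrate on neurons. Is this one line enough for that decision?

No, because normal behavior in this line cannot exclude VTA astrocytes. In slices like yours, norepinephrine can still activate roughly nine in ten knockout somata. They give a sustained rise about a third as high as the large wild-type oscillations, with around half the first-minute area. A responder count would make the genotypes look almost alike, so use your movies to measure how much signal remains.

Begin by confirming that your wild types respond. Results vary between labs, and wild-type VTA somata sometimes show nothing obvious even at 40 μM. In that event, use hippocampal slices as a positive control and leave silent VTA knockouts uninterpreted.

Then handle littermates of both genotypes identically:

1. Choose GCaMP-expressing somata at 820 nm. Fluorescence there is independent of calcium, so you will not favor active cells.
2. Switch to 920 nm and collect three two-minute baselines in 1 μM TTX. Apply 10 μM norepinephrine for three minutes.
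3. Compute ΔF/F0 = (F − F0)/F0 from the pre-drug baseline. A moving baseline can remove the very plateau you need to detect.
4. Set onset where the whole-field signal rises two standard deviations above its baseline mean.
5. During the following minute, count somata that exceed their own baseline mean by four standard deviations.
6. Compare maximum amplitude, area and shape among those cells. Leave out peak frequency, since knockout peaks cannot be reliably separated.

Bath application does not tell you what natural release does in a behaving mouse, so that would need its own check. Still, a residual response leaves open the possibility that astrocytes support the behavior in your knockouts.

For the reward question, the first thing worth trying after the imaging is astrocyte-specific α1 receptor knockdown. Plan your animals around that, and keep astrocytes under consideration even if the knockouts behave normally.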